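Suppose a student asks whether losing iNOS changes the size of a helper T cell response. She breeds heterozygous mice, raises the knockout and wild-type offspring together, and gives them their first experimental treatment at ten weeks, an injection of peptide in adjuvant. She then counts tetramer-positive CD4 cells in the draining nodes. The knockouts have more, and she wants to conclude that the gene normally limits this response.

Her reading is sound. You would hesitate if these were irradiated knockouts rebuilt with donor marrow, because such hosts can fail to gather circulating lymphocytes into inflamed nodes, and that can flip the apparent effect of the gene. Her animals reached immunization intact, so that concern does not arise. She should compare log counts between the littermate groups, report the fold difference with a confidence interval, and, if the increase holds, conclude that iNOS somewhere in the animal limits the response.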